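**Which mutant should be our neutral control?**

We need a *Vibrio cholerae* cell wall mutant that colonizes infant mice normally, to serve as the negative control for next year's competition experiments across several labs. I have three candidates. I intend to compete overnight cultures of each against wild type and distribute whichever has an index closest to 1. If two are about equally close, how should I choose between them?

**Best answer:** A competitive index can depend heavily on the inoculum's growth phase. In infant mice, a *V. cholerae* envelope mutant can look nearly neutral from overnight culture but be roughly 50-fold down from exponential culture, so your screen risks selecting a defective control. Test each candidate from both overnight and OD600 0.2 to 0.3 cultures, mixed 1:1 with wild type of the same phase, in separate mice. Normalize each output ratio to its own input, and distribute a candidate that stays near 1 under both preparations.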